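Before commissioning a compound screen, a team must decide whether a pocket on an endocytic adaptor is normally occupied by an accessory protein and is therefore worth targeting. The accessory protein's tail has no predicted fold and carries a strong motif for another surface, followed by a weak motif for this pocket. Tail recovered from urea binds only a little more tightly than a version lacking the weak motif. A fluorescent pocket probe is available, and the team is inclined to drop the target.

The decision depends on how bound tails divide between two states. Let A be the anchor's dissociation constant and q the ratio of complexes with both motifs engaged to those held only by the anchor. Neglecting binding by the weak motif alone, the overall dissociation constant is D = A/(1 + q), and the fraction of complexes with a filled pocket is q/(1 + q).

Only the doubly engaged state excludes the probe. At free tail concentrations well below A, the competition constant is therefore roughly A/q. As q falls, competition keeps weakening while D merely levels off at A.

Crucially, q can depend on the preparation. Local structure may aim the weak motif at its pocket and stay disrupted after urea is removed. The present data cannot distinguish an unimportant contact from a damaged tail, which leads to these steps.

1. Purify the tail after cold lysozyme lysis, avoiding urea, guanidine and heat through storage. Do likewise for weak-motif deletion and inactive-anchor controls, and verify intact masses.
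2. Measure D without washes, which overemphasize differences in dissociation rate. The deletion estimates A.
3. Titrate the current adaptor batch against the probe to obtain its Kd and its free and bound anisotropies.
4. Titrate tail at total concentration C into total adaptor P and probe L. If probe brightness is constant, bound probe B is L times the fractional rise from free to bound anisotropy.
5. Probe equilibrium gives free adaptor R = Kd × B/(L − B). Mass balance gives bound competitor X = P − B − R. Hence Kc = R × (C − X)/X.
6. Compare batches. A general shortage of active protein weakens Kc and D similarly, whereas lost positioning mainly weakens Kc.

If native tail gives Kc near D and clearly outbinds the deletion, the pocket is occupied and remains a candidate. If it also competes poorly, dropping the target is better justified. The positioning structure is an inference from sparse evidence, so the batch comparison is the test of whether it matters here.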